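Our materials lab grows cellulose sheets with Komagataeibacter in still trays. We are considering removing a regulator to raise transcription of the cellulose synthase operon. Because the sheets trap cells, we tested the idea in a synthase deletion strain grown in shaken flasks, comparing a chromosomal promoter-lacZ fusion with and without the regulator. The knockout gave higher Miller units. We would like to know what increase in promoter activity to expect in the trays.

Measure the increase in cellulose-producing strains grown in still trays, and use the synthase-deficient pair only to test for genetic interaction.

To see why, follow how the flask number arises. Let T be the knockout/parent ratio in intact cells in trays. Removing the synthase multiplies both strains' activities by some common factor, which divides out. It may also affect the knockout differently from the parent, by a factor G, which stays. Moving that pair to shaken flasks can change the ratio by another factor, S. Thus:

flask ratio = T × G × S.

One measurement cannot separate three unknowns, however precise it is. Even with T near one, G alone could produce an apparent doubling. Growing in trays removes S, and keeping the synthase removes G.

1. Put the same single-copy reporter into the cellulose-producing parent and its regulator knockout.
2. Grow replicate trays of these and the two deficient strains side by side, using production medium and temperature.
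3. Collect each sheet with its liquid and release the cells thoroughly, for example by homogenising with cellulase. Treat all four strains identically.
4. Take OD600 from the suspension being assayed. If fragments persist, cross-check with total protein from washed cells, since underestimating biomass exaggerates activity.
5. Use Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
6. Divide intact knockout activity by intact parent activity to obtain T. Give its confidence interval and the absolute difference. If T is about one, expect no substantial transcriptional gain.
7. Divide the deficient pair's tray ratio by T to obtain G, taking its interval from the interaction term of a two-way ANOVA on log activity. If G is tightly bounded near one, that pair is acceptable for this promoter in trays. If not, recheck strains and normalisation, and rely on T.

Evidence for this kind of distortion is thin and comes from a different bacterium, and measurement error in sticky cultures has not been fully excluded. Here G could be above, below or equal to one, which step 7 lets you check.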